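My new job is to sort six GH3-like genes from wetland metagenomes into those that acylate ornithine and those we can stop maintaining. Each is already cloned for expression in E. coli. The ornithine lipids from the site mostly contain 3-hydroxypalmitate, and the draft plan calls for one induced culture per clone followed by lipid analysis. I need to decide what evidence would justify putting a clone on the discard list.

I should assay supplemented lysate with both palmitate and 3-hydroxypalmitate before discarding any clone. The related enzyme OlsH is active in such lysate but can look dead in living E. coli, though that negative is thinly documented and its cause unknown. It also gives far less signal with the hydroxy acid. My six may differ, but the draft plan risks losing a good gene.

With the empty vector, I need seven extracts at 1.5 mg/mL protein and fourteen tubes. Per tube, I'll dry 10 µL of one 200 mM acid stock with 100 µL of 0.1% Triton X-100 and sonicate it for 20 minutes in 10 µL of 1 M Tris, pH 7.9. Each 200 µL reaction gets 100 µL of extract, 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine. After 30 minutes at 30 °C, I'll do Bligh–Dyer extractions and thin-layer chromatography.

Any clone giving labelled lipid that the control lacks stays, pending LC-MS. The rest go only after I check soluble expression, try other substrates and get a known active enzyme to work.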